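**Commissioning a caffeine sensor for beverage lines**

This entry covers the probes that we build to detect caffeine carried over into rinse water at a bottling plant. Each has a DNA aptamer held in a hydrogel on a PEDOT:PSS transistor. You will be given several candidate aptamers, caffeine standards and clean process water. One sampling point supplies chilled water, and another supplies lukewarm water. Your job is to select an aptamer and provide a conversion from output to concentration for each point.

Most people would first titrate on the bench, pick the largest response and zero the probe at the plant. However, caffeine is neutral, so the probe depends on binding to reshape the charged DNA. A layer that contracts lowers the output, and one that expands raises it. Temperature changes the starting shape, so it can cancel or invert the response while caffeine still binds. Zeroing removes only an offset.

1. **Measure the water temperature at both points, and test every candidate there and at intervals between.** Cover the daily extremes too. This step matters most, because a bench result cannot establish even the direction of the plant response.
2. **Titrate in process water.** Let the baseline settle at each temperature, then raise the caffeine concentration stepwise, waiting about 15 minutes each time. The medium can also affect folding.
3. **Run triplicates and a nonbinding strand.** These expose scatter and nonspecific effects. Compare response sizes on a single device, since devices differ.
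4. **Fit S = Smax·c/(K + c) at each temperature.** Here S is the signed output change and c is concentration. Allow a negative Smax, because absolute values conceal reversals. The apparent dissociation constant K may exceed the solution value.
5. **Keep repeatable, dose-dependent responders in either direction.** Discard a candidate only if it is flat at all workable temperatures. It may still bind, which titration calorimetry at several temperatures can establish.
6. **Stay clear of temperatures where the response disappears.** If a sampling point lies there, change the aptamer or thermostat the sample, or contaminated water could look clean.
7. **Convert with c = K·S/(Smax − S).** Use each point's own parameters and stay below saturation, where the inversion is stable.
8. **Check the gel by nonfaradaic impedance spectroscopy.** Capacitance should move opposite to output if shape change is responsible.

The evidence for reversal comes from cortisol aptamers in saline. These steps will show whether your caffeine aptamers behave similarly.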